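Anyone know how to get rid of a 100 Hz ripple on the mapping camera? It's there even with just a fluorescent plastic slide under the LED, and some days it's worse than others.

That is almost certainly twice the 50 Hz mains frequency, from room lighting or the LED supply. The daily variation favours stray light. Record with the LED off, then with the camera capped.

- If it persists with the LED off but vanishes when capped, switch off the room lights and shroud the rig.
- If it needs the LED on, use a regulated constant-current driver or battery supply, and unplug any modulation input to check for pickup.
- If it survives capping, try another camera supply and power the rig from one earthed strip to reduce ground loops.

Compare the absolute 100 Hz peak on an FFT after each change. For existing recordings, regress out a cell-free background trace, since a notch filter can distort upstrokes.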